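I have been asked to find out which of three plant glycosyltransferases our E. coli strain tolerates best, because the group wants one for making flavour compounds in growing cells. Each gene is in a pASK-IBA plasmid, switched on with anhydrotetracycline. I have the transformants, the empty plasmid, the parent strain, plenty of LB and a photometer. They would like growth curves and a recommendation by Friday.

Most people would put the inducer in with the inoculum to catch the whole exponential phase, and that was my first thought too. But anhydrotetracycline given that early can slow E. coli carrying just the empty vector. Against uninduced cultures, a harmless enzyme could then look costly. Against the struggling empty vector, a costly enzyme could look harmless, and I might recommend it. Dosing the parent strain would not warn me, since plasmid-free cells tolerate this dose.

So the decision that matters most is when I induce. I will wait for OD600 0.5.

1. I will start three independent overnight cultures of each construct, the empty vector and the parent, leaving antibiotic out for the parent.
2. I will dilute them to OD600 0.05 in LB without inducer.
3. As each reaches 0.5, I will split it, giving one half 0.2 µg/mL anhydrotetracycline and the other solvent.
4. I will take readings then and every 30 minutes for four hours, diluting dense samples into the linear range.
5. Growth will not stay exponential, so I will count doublings at a time I am fixing now: D = log2(OD at two hours / OD at induction).
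6. I will calculate ΔD = D(induced) − D(uninduced) for each culture. An enzyme inhibits growth if its ΔD is more negative than the empty vector's.

Before ranking anything, I need to see the two empty-vector curves overlap. The support for 0.5 is narrow, the mechanism is unknown, and our strain may differ. If they separate, I will use less inducer or add it later, and confirm that the enzymes are still made. I will also look under the microscope for filaments, which distort OD, and retest any inhibitory bulky fusion with a small tag.

A mild cost might not show in so few doublings. If I need longer, I will first induce the empty vector at 0.1, 0.25 and 0.5, and take the earliest density that leaves its growth unchanged.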